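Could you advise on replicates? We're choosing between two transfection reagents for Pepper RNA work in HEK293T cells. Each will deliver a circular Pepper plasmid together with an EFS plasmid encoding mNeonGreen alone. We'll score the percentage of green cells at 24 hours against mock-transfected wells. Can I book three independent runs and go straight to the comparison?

Yes. I did pause at the generous expression, because surplus protein can fill in an off state, much as excess BjaR activator lights up a bacterial sensor without inducer. In Pepper work, EFS makes tDeg-tagged reporters glow without their RNA, probably by outpacing their destruction. Activation drops to about twofold, against tenfold with UbC.

But that requires a protein kept dark by degradation. Your mNeonGreen has no degradation tag and is meant to shine wherever it arrives, so there is no off state to lose. Keep EFS, test both reagents side by side on three separate days, set the gate on mock-transfected cells, and compare the percentages paired by day.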